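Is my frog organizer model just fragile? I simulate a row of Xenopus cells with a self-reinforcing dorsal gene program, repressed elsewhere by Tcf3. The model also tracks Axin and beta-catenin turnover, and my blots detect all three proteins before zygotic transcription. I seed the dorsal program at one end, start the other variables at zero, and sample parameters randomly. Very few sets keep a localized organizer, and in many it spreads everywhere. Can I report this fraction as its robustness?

Reporting it now could blame the network for failures caused by your starting values. Real cells already contain Tcf3 and the machinery that degrades beta-catenin. Yours must build both, giving the dorsal program time to spread and sustain itself. Tiny random starting values would leave that window open.

For each parameter set, extract the maternal subnetwork and switch off dorsal inputs. Solve dx/dt = 0 for its species with a root finder, using several guesses to look for multiple solutions. Initialize the nondorsal cells with that set's solution, and give dorsal cells whichever of those proteins they really contain. Then add your seed. Do not preload zygotic products whose induction you want to test.

Next, check whether steady repressor and activator levels lie on the correct sides of their half-maximal constants. Frequent simulation failures despite passing suggest a start-up problem.

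Publish the fractions from both starts using the same sets. They could differ several-fold, but that expectation is borrowed from one fly model. Maternal pools may not be fully equilibrated, and the new start is more forgiving.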